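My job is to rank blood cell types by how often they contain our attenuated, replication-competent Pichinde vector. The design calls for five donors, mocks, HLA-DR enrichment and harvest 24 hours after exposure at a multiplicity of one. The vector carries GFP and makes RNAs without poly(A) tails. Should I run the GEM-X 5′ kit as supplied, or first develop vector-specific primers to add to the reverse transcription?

The case for the second route rests on one inference: the molecule lacks what the method selects for, so the method will miss it. That treats a design goal as a strict exclusion. Annealing is seldom so exclusive, since a primer needs only a tolerable match somewhere along a template. How much gets through has to be learned for each target.

For oligo-dT and Pichinde RNA, the answer is plenty, possibly through internal priming, though the mechanism is unsettled. Reasoning from the missing tail would make me badly underestimate the signal and delay the project for an unnecessary modification. The unmodified kit finds this vector in about a third of monocytes under our conditions, against roughly 1% of B cells and fewer T cells. That is ample contrast for a ranking, even with absolute sensitivity unknown.

I'll take the kit as supplied, at 30,000 reads per cell or more. The change belongs in the reference, where NP, GP, L, Z and GFP coding sequences go in as annotated genes. For each donor and cell type, I'll divide cells with any vector gene by total cells. Mocks should be blank, and I'll raise the threshold if exposed lymphocytes or empty droplets show appreciable background. Custom primers can wait unless the signal stays poor while GFP flow cytometry shows infection.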